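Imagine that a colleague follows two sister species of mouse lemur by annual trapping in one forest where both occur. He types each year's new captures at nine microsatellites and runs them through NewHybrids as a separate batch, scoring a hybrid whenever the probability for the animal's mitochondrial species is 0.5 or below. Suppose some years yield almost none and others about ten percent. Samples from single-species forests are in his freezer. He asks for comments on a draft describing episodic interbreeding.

These results could arise without a single hybrid. In sister mouse lemurs, nine microsatellites and this threshold can misclassify around a tenth of pure animals, and most of the calls can vanish when a different set of animals is analyzed. Annual batches are different sets, so even the rise and fall is not evidence of episodes.

The most valuable revision is to genotype the suspects at thousands of SNPs, with freezer samples of both species as pure references. Either NewHybrids or Structure will then tell recent hybrids from pure lemurs.

To make a case from the microsatellites, he needs to do the following.

1. He should type the freezer samples and use them to simulate both parental species, F1s, F2s and backcrosses, for instance in hybriddetective.

2. He should score those genotypes under his existing settings, tallying pure animals wrongly flagged and hybrids overlooked.

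3. He should reanalyze the captures with references added, both pooled and in reshuffled batches, to see which calls last.

4. He should add a Structure run at K = 2, flagging assignments to the mitochondrial species of 0.9 or lower. It needs the references, as false admixture is a particular risk for a shared forest taken alone. Structure raises fewer false alarms but can miss about a third of true hybrids, where NewHybrids misses about a tenth. Keeping only shared calls would thus lose real hybrids without proving the remainder.

5. He can claim hybridization if false flags are scarce, simulated hybrids are found, and the captures far exceed the false rate however they are batched. Failing that, he can try a more demanding threshold while arranging the SNP work. Mismatched mitochondria would not rescue the claim, and poor hybrid detection would rule out calling the quiet years isolation.

For now, he should change "hybrids" to "putative hybrids" and take episodic interbreeding out of the conclusions.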